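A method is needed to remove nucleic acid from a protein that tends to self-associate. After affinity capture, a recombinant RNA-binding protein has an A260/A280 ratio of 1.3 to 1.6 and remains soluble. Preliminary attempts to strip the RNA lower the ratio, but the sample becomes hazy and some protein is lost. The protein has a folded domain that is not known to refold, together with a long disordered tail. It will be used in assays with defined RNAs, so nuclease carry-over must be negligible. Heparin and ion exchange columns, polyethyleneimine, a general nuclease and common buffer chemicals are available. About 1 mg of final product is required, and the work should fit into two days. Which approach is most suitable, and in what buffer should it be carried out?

Use a high-salt wash on the affinity resin followed by heparin chromatography, without nuclease. The RNA is probably keeping the protein soluble, so salt and arginine must take over as it is removed. A suitable starting buffer is 25 mM HEPES pH 7.5, 1 M NaCl, 10% glycerol and 1 mM TCEP.

1. Bind enough material for 3 to 5 mg of protein, retaining any solubility tag. Wash slowly with 20 to 30 column volumes, until A260 reaches baseline, trying 2 M NaCl if necessary.
2. Elute in high salt, keeping the protein below about 1 mg/mL.
3. Dilute small portions to 500, 300 and 200 mM NaCl, with and without 200 mM arginine, and check for haze and loss after spinning.
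4. On day two, dilute to the lowest salt tolerated immediately before loading heparin, then elute with a gradient to 1.5 M NaCl.
5. Pool fractions with A260/A280 near 0.6 and freeze aliquots in at least 500 mM NaCl. Check for RNase by incubating with a test RNA.

If haze appears even in high salt, test 100 to 750 mM pH-adjusted arginine within the hour, before spinning, since some condensates resist salt but dissolve in arginine, more readily when fresh. Keep the lowest effective concentration in later buffers, checking that the column still binds.

If the protein will not bind heparin while soluble, pass it through an anion exchanger at about 400 to 500 mM NaCl, which retains most longer RNA. For stubborn contamination, use about 0.1% polyethyleneimine in 1 M NaCl, then repeat affinity capture, since residual polymer binds RNA. Avoid denaturing washes, because refolding is unproven.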